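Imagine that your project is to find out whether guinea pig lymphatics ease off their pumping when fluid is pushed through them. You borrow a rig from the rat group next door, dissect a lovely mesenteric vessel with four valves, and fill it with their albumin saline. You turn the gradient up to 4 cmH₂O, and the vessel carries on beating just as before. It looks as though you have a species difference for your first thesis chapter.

Before you write that chapter, ask what a rat vessel would have done. With three or four valves, it would most likely have ignored you too, however healthy it was. We think the long tube resists flow enough that shear releases very little nitric oxide.

So shorten your preparation to two valves and try again. In rat mesentery, that is usually enough. Also try long pieces with 1 mM L-arginine in the lumen, which makes most rat segments respond, and call anything you see there an enhanced response. Check the endothelium with 1–10 µM acetylcholine, remembering that a vessel can pass that test and still ignore flow.

Now, will you add L-NAME to those arginine-filled vessels? Please don't, because the substrate often beats 100 µM of its competitor. Take separate short vessels without arginine, and test flow before and after 20–30 minutes of that dose in the bath.

All this comes from limited work in rats and may not hold for guinea pigs. Pilot it, with two-valve rat segments as your positive control.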